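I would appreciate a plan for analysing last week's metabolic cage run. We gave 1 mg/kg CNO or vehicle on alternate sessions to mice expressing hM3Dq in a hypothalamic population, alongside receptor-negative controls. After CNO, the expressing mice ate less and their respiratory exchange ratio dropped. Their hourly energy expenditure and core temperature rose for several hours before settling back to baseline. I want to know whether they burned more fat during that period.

You can calculate this directly from the run you have. A dose of 1 mg/kg misleads when activation sends mice towards torpor, with falling temperature and expenditure. Both rose in your animals, so that explanation does not apply and this question needs no dose series.

Compute hourly fat oxidation in mg/h as 1.67 × (VO2 − VCO2), with gases in ml/h. Sum it over matching windows, subtract each mouse's vehicle value, and compare the differences between groups. Report the result with the dose, the extra heat production and the reduced eating, which itself promotes fat use.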